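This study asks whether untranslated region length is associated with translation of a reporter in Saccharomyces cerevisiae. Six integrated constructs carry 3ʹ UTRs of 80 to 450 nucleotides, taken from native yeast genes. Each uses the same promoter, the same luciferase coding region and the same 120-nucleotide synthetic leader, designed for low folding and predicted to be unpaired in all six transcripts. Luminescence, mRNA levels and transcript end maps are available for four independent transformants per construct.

The outcome will be background-subtracted luminescence divided by reporter mRNA, with both expressed per equal amount of cells. We will log-transform this ratio, average it within each construct, and regress the six means on mapped 3ʹ UTR length. We will report the slope with its confidence interval and show every transformant.

We considered whether the synthetic leader could bias this slope. Leaders optimized against folding can be rich in cytosine-containing motifs that repress initiation. When such a leader is varied in length, motif number changes with it and can imitate a length effect, and cuts at the cap end may also disturb recruitment. In this study, one identical leader serves every construct. Its motif count and cap-proximal sequence do not vary, and the regions that do vary were never optimized against folding. The regression will therefore proceed without leader redesign or a leader motif covariate.

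As with any comparison of native UTRs, the result will be described as an association among the sequences tested, under the growth conditions used.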